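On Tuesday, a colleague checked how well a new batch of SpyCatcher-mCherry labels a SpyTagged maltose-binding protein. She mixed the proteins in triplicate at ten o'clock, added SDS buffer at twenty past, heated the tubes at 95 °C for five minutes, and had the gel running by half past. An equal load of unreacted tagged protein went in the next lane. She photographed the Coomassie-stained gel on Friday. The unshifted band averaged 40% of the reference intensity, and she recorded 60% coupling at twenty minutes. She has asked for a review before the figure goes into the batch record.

Her figure can go into the record as it stands.

A partly coupled sample like this one deserves a second look when it has been boiled and then kept in the tube. SpyCatcher and SpyTag can apparently go on joining in SDS buffer, possibly through refolding, so a later gel may overstate what had formed at the sampling time. That requires the two unreacted partners to spend time together after heating.

Here the gel was running within minutes of the tubes leaving the block, and electrophoresis separated the partners. The wait until Friday concerned only the photograph, by which point the proteins were fixed in separate bands. She needs neither a storage control nor a repeat.

The calculation is the usual one. The coupled fraction is 1 − U/U0, where U is the unshifted band's intensity and U0 is the intensity of the equally loaded reference. This gives 1 − 0.40 = 0.60. Provided the bands are within the linear range of the imaging, she should report 60% at twenty minutes, with the spread of her triplicates.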